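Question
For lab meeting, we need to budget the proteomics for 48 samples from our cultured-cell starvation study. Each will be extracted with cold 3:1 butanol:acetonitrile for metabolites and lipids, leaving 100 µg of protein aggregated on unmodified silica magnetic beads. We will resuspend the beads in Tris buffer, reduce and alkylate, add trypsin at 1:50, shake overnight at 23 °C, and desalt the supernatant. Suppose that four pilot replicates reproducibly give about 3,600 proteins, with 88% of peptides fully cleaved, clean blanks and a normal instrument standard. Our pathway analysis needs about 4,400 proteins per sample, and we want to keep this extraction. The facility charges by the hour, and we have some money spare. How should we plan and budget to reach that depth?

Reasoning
We need about 22% more proteins, and the easy purchase is longer gradients or fractionation. I would pay for that 48 times over, so I first want to know whether the instrument is really the limit.

A faulty instrument seems unlikely given the normal standard, and the blanks argue against background contamination. Simple shortage of material is also unconvincing, since even poor recovery from 100 µg would fill an injection. But the standard never went through our preparation. Our protein has been aggregated by solvent onto silica, then offered trypsin at 23 °C without a denaturant, and we collect only what comes off.

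Does 88% full cleavage clear the digestion? I was tempted to think so, but it describes only the peptides that were released and identified. Accessible proteins could be cut completely while compact aggregates remain untouched. Bare silica is also negatively charged in Tris and could retain basic peptides. Either loss would be selective and reproducible, so four agreeing replicates cannot exclude it, and extra instrument time cannot find what stayed in the tube. Starvation could also change which proteins are left behind.

I therefore think incomplete release is a real risk, although these numbers do not prove it. It is also cheap to address without touching the extraction. Deoxycholate, warmth and Lys-C should open up the aggregates, and the detergent can be removed before desalting.

I would split pooled extracts containing fed and starved material, and compare the present digest in triplicate with one using deoxycholate and Lys-C plus trypsin at 37 °C. I would measure peptide yield and inject equal amounts on the current gradient, then rerun the better digests on a longer one. That is about nine injections.

My proposal for lab meeting is to fund that pilot, the digestion reagents and 48 runs at the present length, holding the spare money in reserve. I expect better digestion to help, but am unsure it will supply all 800 proteins. We should buy longer runs only for whatever shortfall remains.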